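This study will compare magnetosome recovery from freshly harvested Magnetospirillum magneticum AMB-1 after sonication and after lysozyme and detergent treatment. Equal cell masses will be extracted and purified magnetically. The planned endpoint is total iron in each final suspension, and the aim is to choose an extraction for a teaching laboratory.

Ranking will wait for cell counts. In frozen, stationary-phase M. gryphiswaldense MSR-1, enzymatic extracts retain whole cells despite extensive purification and contain more iron, possibly for that reason. AMB-1 needs its own check.

We will count dispersed products using phase contrast and DNA staining, verified with known cell additions. Residual cells multiplied by starting iron per cell will estimate their maximum contribution. If this covers much of the difference between methods, or clumps could obscure cells, we will re-extract mechanically. Otherwise, we will rank by unadjusted iron.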